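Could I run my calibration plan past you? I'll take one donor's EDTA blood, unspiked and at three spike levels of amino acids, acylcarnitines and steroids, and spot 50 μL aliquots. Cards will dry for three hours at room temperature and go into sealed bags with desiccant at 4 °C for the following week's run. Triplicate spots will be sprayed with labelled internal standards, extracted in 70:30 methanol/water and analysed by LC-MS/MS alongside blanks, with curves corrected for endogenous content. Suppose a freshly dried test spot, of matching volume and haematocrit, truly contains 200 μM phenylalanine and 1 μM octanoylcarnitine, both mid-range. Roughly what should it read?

The method reads each analyte as a ratio to its labelled standard, then converts that ratio using your blood calibrators. Sprayed standards don't fully track extraction from the dried blood, but calibrators and test spot share the same volume, haematocrit and extraction, so incomplete recovery largely cancels. You have also accounted for the donor's own content.

That leaves the week of storage. If the calibrators lost analyte, a fresh spot would read high, so how much could they lose? Phenylalanine is quite stable once dry. Acylcarnitines do hydrolyse, but substantial loss takes heat, humidity or much longer storage, and your cards are sealed with desiccant at 4 °C. I'd estimate a few percent at most. Even a 3% loss would give only about 206 and 1.03 μM, which is within ordinary assay scatter.

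So it should read about 200 μM phenylalanine and 1 μM octanoylcarnitine, give or take roughly 10–15%. Your plan is fine as it stands.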